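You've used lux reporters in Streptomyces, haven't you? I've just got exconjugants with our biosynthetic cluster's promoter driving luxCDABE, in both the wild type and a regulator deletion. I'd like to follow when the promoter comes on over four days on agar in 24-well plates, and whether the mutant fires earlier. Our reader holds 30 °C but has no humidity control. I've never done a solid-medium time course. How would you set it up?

I haven't run one myself, but I'd keep the plate in a humid box at 30 °C and move it to the reader for each measurement, since drying is your main risk.

1. Use white opaque plates, or black if bright wells bleed into neighbours. Pipette 1.5 ml of production agar per well, since height affects signal.
2. Include three independent exconjugants per background, promoterless lux controls and a blank. A constitutive lux control in both backgrounds helps reveal metabolic effects on light output.
3. Inoculate equal viable counts in 10 µl and let them dry in. Crowding may switch the wild type on early, probably through starvation, hiding a mutant's head start. This doesn't hold everywhere, so first try tenfold steps from 100 to 100,000 spores per well and use the lowest that gives reproducible growth and signal. Mix up strain positions and add sterile water between wells.
4. Read from the top, starting with one second per well and fixed gain, after a few minutes in the dark so the plate's afterglow fades.
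5. Read every four hours, starting two plates twelve hours apart to cover nights. Repeat with hourly reads around onset.

For unattended reads, leave the plate in the reader with a clear, gas-permeable seal, but first test a spare for four days for shrinkage and condensation.

Define onset as the first sustained rise above the promoterless control, and photograph a parallel plate so that faster growth isn't mistaken for earlier firing. Treat late declines cautiously, because pigment, aerial hyphae and slowing metabolism all dim the signal.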